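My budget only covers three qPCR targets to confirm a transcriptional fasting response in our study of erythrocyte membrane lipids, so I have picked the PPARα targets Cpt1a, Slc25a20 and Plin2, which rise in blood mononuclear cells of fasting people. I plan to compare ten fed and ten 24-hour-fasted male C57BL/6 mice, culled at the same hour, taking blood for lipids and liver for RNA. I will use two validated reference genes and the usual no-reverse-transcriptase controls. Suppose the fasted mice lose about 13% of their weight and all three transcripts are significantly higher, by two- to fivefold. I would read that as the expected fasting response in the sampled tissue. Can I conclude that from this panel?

You chose these markers from human blood cells and will measure them in mouse liver, so the first thing to settle is whether the reason they rise carries over. Fasting releases fatty acids from adipose tissue, and these activate PPARα, which induces genes for handling them. Mouse hepatocytes are rich in PPARα and receive much of that fatty acid load. Cpt1a and Slc25a20 help move it into mitochondria, while Plin2 coats the droplets that store the excess. Cpt1a is also the liver isoform. The mechanism therefore applies at least as well in your tissue as in the one you borrowed it from.

The fast itself is not equivalent, since 24 hours is much harsher for a mouse than for a person. That should strengthen the fatty acid signal, however, and a 13% weight loss is consistent with a fast of that length. Daily rhythms affect these genes, but culling at the same hour matches the groups for time of day. If your fed mice happened to have eaten little beforehand, that would tend to shrink the difference.

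Normalisation could mislead you, because the fasted liver loses mass and RNA, and some common housekeeping transcripts shift. Your two validated reference genes address that, and modest residual drift would not produce rises of two- to fivefold. The no-reverse-transcriptase controls cover genomic DNA.

All three genes share a regulator, so they report on one arm of the fasting response, and they can also rise with a high-fat diet or a PPARα agonist. That would matter if you were diagnosing fasting in animals of unknown history. Here you impose the fast yourself, compare against fed controls and have weight loss as separate evidence. Nor do you need to prove that PPARα alone caused the rise.

The remaining question is how far the claim reaches. Liver transcripts would not show that erythrocyte lipids had changed, but you are measuring those directly and limiting this conclusion to the tissue sampled for RNA.

So yes, with those results you could conclude that the liver showed the expected transcriptional response to fasting. Go ahead with the panel you have chosen.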